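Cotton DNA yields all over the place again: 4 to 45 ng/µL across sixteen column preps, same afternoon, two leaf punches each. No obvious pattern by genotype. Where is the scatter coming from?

My best bet is uneven grinding, with cotton's phenolics and polysaccharides adding to it. One afternoon and no genotype pattern point to something varying tube by tube. In order of likelihood:

1. Disruption was incomplete. Punches easily dodge the bead or pestle, and visible flakes mean unreleased DNA. I should grind frozen to a uniform powder and inspect every tube.
2. The punches weren't equivalent. Young leaves pack far more nuclei into the same area than expanded ones. I'll sample the youngest unfolded leaf, avoid major veins and check weights.
3. Tissue thawed or waited before lysis. Oxidized phenolics bind DNA, so brown lysates are the clue. The fix is smaller batches and immediate buffer, supplemented with 1 to 2% PVP-40.
4. Polysaccharides hindered binding. Viscous lysates or slow columns would suggest this. I'd clear for five minutes at full speed, leave the pellet behind and match binding solution to the volume recovered.
5. Elution varied. A two-minute dry spin, then 50 µL of buffer at 65 °C on the membrane's center for five minutes, should even that out.

Before extracting again, I'll mix and reread the three highest and three lowest by Qubit and run equal volumes on a gel. If the original numbers came from NanoDrop, the highs could partly be RNA or contaminants. Plotting yield against processing order costs nothing, and a trend would implicate waiting time. If I still have the columns, a strong second eluate from the low ones points to elution.

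The deciding test is eight preps from one young leaf: four ground separately, and four split from a pooled lysate. If only the pooled ones agree, it's grinding or early handling. If both sets scatter, it's the column steps. If both are tight, it was leaf choice.

If yields stay low and the kit is Norgen's CTAB-based one, I'll compare ten-minute lysis at 25 and 65 °C on split powders. Skipping the heat improves its yield in some eudicot crops, possibly by dissolving less polysaccharide, though cotton may differ.

Should browning or sliminess persist, I'll switch to a sorbitol prewash and CTAB with PVP. Meanwhile, 4 ng/µL is usually enough for ordinary PCR, so I only need to repeat samples that fail or are going for sequencing.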